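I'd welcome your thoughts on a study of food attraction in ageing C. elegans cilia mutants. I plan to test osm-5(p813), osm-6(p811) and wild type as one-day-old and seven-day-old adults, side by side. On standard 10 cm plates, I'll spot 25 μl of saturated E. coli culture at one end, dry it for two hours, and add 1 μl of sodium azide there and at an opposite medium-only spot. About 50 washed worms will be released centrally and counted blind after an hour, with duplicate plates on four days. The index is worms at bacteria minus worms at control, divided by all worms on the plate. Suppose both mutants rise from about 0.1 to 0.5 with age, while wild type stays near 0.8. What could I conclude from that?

Your denominator includes worms that never reach either spot, and seven-day-old adults crawl more slowly, so age could shift the index through movement alone. However, stragglers pull the index towards zero, whereas your mutants rise, and wild type holding at 0.8 suggests that an hour is ample. Azide traps arrivals at both spots, so a greater tendency to linger on food would not explain the rise either.

If it holds across the four days, you can conclude that food attraction partially recovers with age in both mutants. Seeing it in two different intraflagellar transport genes argues against a quirk of one allele. Whether their cilia regain structure is a separate question for imaging.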